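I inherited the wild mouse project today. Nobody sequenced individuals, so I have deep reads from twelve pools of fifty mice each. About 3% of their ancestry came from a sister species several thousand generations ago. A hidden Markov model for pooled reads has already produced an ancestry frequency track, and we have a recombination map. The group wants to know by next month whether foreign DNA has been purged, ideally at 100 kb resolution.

What catches my eye is ancestry that is both ancient and scarce. Its tracts will be tiny, and a model that borrows evidence from neighboring sites will see them best where low recombination has kept them long. Pooling more mice will not cancel that error. Purging should make ancestry rise with recombination, while uneven detection could hide or reverse the trend.

So I need tracks from other callers that accept pools, with posterior means and different thresholds where available. I will interpolate everything onto one regular grid and take maximal overlap Haar wavelet coefficients, which contrast adjacent blocks at doubling widths. For each width, I will correlate track against track, and only afterward track against recombination, with chromosomes weighted by length and jackknifed for errors.

I should warn the group that 100 kb may be unreliable and that agreement may take several megabases. That figure is not established for mice, so my comparison must decide. I will claim purging only if a positive correlation survives changes of caller and threshold, plus a check on gene density.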